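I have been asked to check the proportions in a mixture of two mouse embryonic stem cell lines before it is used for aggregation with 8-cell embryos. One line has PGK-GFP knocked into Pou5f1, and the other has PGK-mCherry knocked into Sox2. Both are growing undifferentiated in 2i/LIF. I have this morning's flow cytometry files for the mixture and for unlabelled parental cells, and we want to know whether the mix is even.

A hasty count would miss Sox2 carriers if I were scoring cleavage-stage embryos. There, a knocked-in PGK reporter can stay dim until its host gene is strongly transcribed, around the 8-cell stage for Pou5f1 but only in blastocysts for Sox2, so each locus needs its own prediction.

My samples, though, are undifferentiated stem cells, which already transcribe both genes strongly. There is no onset to wait for. I will gate live single cells, set thresholds on the parental line, and report the green and red fractions as the composition of the mixture.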